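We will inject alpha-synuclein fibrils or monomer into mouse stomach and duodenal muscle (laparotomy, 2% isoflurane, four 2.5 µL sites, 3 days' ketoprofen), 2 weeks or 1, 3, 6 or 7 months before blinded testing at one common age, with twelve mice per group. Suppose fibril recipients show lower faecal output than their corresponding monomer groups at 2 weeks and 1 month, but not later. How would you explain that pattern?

The pattern suggests an early disturbance of gut function that subsides. If that reading proved wrong despite clean controls, the cause would have to be something the matched monomer groups cannot reveal.

Incomplete recovery from surgery is one candidate, since laparotomy, gut injection and ketoprofen can all affect the bowel, and the early groups are closest to the operation. However, each monomer group has had the same procedure and recovery time, so these effects largely cancel. Postoperative ileus also usually clears within days. Surgery would have to affect fibril recipients selectively for a month, which would itself be an effect of the fibril preparation.

Working further back leads to the schedule. A common testing age means that the long-interval mice were injected younger. If younger mice resisted fibrils, the late groups might never have been impaired, and apparent recovery would really be a difference in susceptibility. Monomer controls cannot detect this. It could matter for the 6- and 7-month groups, but the deficit has already gone by 3 months, in mice injected only two months younger than the affected 1-month group. With testing at nine months, for example, susceptibility would have to appear between six and eight months of age. Such a sharp change within adulthood is unlikely.

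The likeliest explanation is therefore a real, transient, fibril-dependent reduction in faecal output, probably reflecting slower motility, which fades between one and three months. Local inflammation or enteric neuronal dysfunction after seeding, followed by resolution or compensation, would fit, although output alone cannot identify the mechanism. Recovery is inferred from separate cohorts, and it does not show that aggregates have cleared or failed to spread. Staining the myenteric plexus for phosphorylated alpha-synuclein, neurons and inflammatory markers would help distinguish clearance from compensation.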